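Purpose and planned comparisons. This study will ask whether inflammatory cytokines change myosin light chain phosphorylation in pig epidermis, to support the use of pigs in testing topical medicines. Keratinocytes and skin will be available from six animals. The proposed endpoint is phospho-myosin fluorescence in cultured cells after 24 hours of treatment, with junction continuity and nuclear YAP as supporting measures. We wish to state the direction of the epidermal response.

The usual analysis would compare treated and untreated monolayers and apply the result to skin, but that can reverse the answer. In human keratinocytes, psoriasis-like cytokines raise myosin light chain (MLC) phosphorylation in monolayers, including those on soft gels, and lower it in reconstructed epidermis. Whether pig cells behave likewise is unsettled, so we will presume neither outcome.

Each animal will supply monolayers and stratified epidermal cultures, both divided into treated and untreated groups. A rise in IL-8 will confirm stimulation. At 24 hours, we will stain monolayers and tissue sections for mono- and diphosphorylated MLC. Background-subtracted field intensities will be averaged per culture, and treated-to-untreated ratios calculated per animal for each model.

Junctions and YAP will be analysed separately and will not count as evidence of myosin activation, since junction disruption and nuclear YAP accompany both the rise and the fall in human cultures.

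Monolayers will be accepted provisionally for this treatment only if their direction matches the tissue's. The primary endpoint, and our statement about pig epidermis, will be the tissue ratio.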